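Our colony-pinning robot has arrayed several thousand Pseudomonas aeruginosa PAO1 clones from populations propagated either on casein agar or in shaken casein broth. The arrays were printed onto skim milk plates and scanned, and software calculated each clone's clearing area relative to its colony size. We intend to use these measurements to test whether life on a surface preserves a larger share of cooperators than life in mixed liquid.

Clearing area mainly measures the endoprotease LasB, whereas living on casein also takes the RpoS-dependent secreted aminopeptidase PaAP. No imaging threshold can therefore separate cooperators from rpoS cheaters, which clear normally and may form up to a quarter of a population. The essential addition is a print on N-acetyl-L-glutamate (NAG), where these mutants usually fail to grow.

**Printing.** Pin fresh arrays onto three agars at 37°C, placing wild-type, lasR and rpoS controls on every plate. Scan quarter-strength LB with 4% skim milk at 18 hours. Scan ammonium-free M9 with 0.5% sodium pyruvate and 0.5% NAG, its only nitrogen source, at 24 hours. Scan M9 with 0.1% adenosine, its only carbon source, at 48 hours. Set thresholds from the controls so that faint growth is negative.

**Calling.** Assign provisional labels as follows, and repin anything else.

| Milk | Adenosine | NAG | Label |
|---|---|---|---|
| + | + | + | Cooperator |
| + | − | + | Intermediate |
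| + | Any | − | rpoS-type cheater |
| − | − | + | lasR-type cheater |
| − | − | − | Cheater with both defects |

**Auditing.** The reason NAG tracks RpoS is unknown and the evidence covers few lineages, so audit clones under every label, particularly cooperators. Inoculate uncertain clones and some clear positives into liquid NAG at OD600 0.05. At 18 hours, expect around 1.3 from wild type and under 0.1 from nulls, and suspect partial loss in clones far below wild type.

Sequence rpoS, lasR and psdR in the audit set. Measure m = ln(final CFU/initial CFU)/time over 24 hours on casein, both alone and as a marked 1:99 minority with a cooperator. Match psdR backgrounds so that better peptide uptake is not mistaken for exploitation. Accept a clone as a cheater when it does badly alone and m(clone)/m(cooperator) exceeds 1 in mixture.

**Testing.** Pool the three cheater labels within each population, list intermediates apart, and compare cooperator shares between agar and broth using one value per population.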